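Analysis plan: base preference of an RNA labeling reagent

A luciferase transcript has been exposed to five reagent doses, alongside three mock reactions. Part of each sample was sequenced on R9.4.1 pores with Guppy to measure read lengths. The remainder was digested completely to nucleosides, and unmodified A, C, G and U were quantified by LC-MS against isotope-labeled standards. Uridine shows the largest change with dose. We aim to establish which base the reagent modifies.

Complete digestion separates every nucleoside from its neighbors, so each measured loss belongs to the base concerned. Uridine can be wrongly blamed when the evidence is pooled R9.4.1/Guppy mismatches, which may accumulate at U although C is modified. Our reads supply only lengths, and the base measurements come from LC-MS, so ordinary totals are appropriate.

For each nucleoside, we will calculate fractional loss as 1 − (treated amount / mean mock amount), at equal RNA input. We will name uridine as the main target if its loss is largest, grows with dose and exceeds variation among mocks.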